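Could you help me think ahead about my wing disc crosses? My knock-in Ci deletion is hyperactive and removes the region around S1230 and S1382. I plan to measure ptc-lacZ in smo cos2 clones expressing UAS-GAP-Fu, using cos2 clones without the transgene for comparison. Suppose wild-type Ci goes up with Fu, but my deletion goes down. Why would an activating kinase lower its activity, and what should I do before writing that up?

Such a fall can occur, and its cause is unknown. Without Cos2, overexpressed membrane-tethered Fu can stimulate wild-type Ci while lowering the activity of a hyperactive deletion that responds strongly with Cos2 present. Active Fu might trap Ci in condensates, or excess Fu protein might bind it. The difference might also arise because your test clones lack smo while your baseline clones retain it. None of these explanations is established.

I would proceed as follows.

1. Most importantly, test the deletion and wild type in smo clones expressing GAP-Fu, where Cos2 remains. Keep both of your planned genotypes, so that each allele has its own cos2 baseline. Use one knock-in allele as the only Ci source, and normalize to control anterior-posterior borders from the same experiment.

2. Compare the deletion's border signal in normal discs and fu^(mH63) discs, which lack Fu kinase activity. A variant that barely responds in clones can reach about three-quarters of normal border activity through Fu. Keep the clones too, because the border can hide partial defects.

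3. Stain full-length Ci to see whether lower signal reflects lower abundance.

4. Map the endpoints against S218, S286/T294, S1230 and S1382, and confirm attributions with point mutants. Your deletion could both relieve inhibition and remove activating sites. Stimulation without Cos2 depends on the S218 and S1230 clusters taken together, but loss of either alone has not been shown to block it.

5. If the paper depends on the decrease, compare smo cos2 clones with and without GAP-Fu, confirming that wild type rises. If the deletion still falls, try kinase-dead Fu. A similar fall implicates excess Fu protein, whereas no fall implicates kinase activity.

Report any decrease as a result for that background and that Fu construct. Decide whether the deletion responds to Fu from the clones that retain Cos2 and from the border.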